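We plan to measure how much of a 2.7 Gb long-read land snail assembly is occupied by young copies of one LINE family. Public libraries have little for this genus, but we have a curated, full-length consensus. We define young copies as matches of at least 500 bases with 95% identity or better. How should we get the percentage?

Searching by resemblance gives low totals when some members of a category look unlike the reference. That matters for overall repeat content in snails, where long satellite arrays can escape RepeatModeler and RepeatMasker and be counted as unique DNA.

Your category has no such unfamiliar members. Every qualifying copy is, by definition, a long and close match to a sequence that you already hold, and RepeatMasker finds those readily. Unrecognised satellites belong only in your denominator, which includes them anyway.

Give RepeatMasker your consensus with `-lib`, and keep hits that meet your length and identity limits. Merge overlapping intervals, sum their lengths, and divide by the assembly length.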